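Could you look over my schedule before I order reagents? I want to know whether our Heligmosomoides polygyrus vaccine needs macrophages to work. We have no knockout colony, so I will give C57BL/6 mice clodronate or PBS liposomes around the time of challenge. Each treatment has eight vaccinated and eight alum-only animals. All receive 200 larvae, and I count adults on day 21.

The standard analysis tests the depletion-by-vaccine interaction, but that needs four groups alive on day 21. Larvae break out of the gut wall around days 7–9, when unvaccinated CCR2 knockouts can die with intestinal bleeding. Vaccinated knockouts survive and clear their worms, but clodronate can kill even vaccinated mice, perhaps two thirds of them.

The evidence is thin, so pilot depletion in vaccinated, alum-only and uninfected animals. Agree humane endpoints, watch weight, pallor, posture and faecal blood through days 6–10, and examine casualties for haemorrhage.

If you lose mice, sample depleted animals and matched comparators on days 5–6. That lets you check intestinal depletion and larval establishment, although it precedes expulsion.

For day 21, compare vaccinated clodronate mice with vaccinated PBS mice, giving the burden difference and its confidence interval. Alum-only PBS mice verify the challenge. Show survival alongside, mark lost groups unavailable, and treat sparse survivors as potentially biased. If too few vaccinated mice tolerate depletion, pilot a lower larval dose for all groups before proceeding.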